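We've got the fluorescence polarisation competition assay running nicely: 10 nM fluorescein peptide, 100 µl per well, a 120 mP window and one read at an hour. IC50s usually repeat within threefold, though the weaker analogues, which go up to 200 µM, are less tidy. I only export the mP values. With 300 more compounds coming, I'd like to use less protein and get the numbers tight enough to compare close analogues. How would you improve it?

I'd start by exporting the parallel and perpendicular intensities, then move to 20 µl in 384-well plates, which cuts protein fivefold. At up to 200 µM, compound fluorescence, quenching or precipitation can distort mP while still giving plausible curves, and that may be why your weak analogues are untidy.

1. Calculate total intensity as parallel plus twice the G-corrected perpendicular, including for old runs if the files survive. Flag wells more than about 20% outside the range of your bound and free controls. Read compounds without tracer too, and subtract modest backgrounds from each channel before recalculating mP.

2. Use black, low-volume, nonbinding plates, spun briefly and sealed during incubation. Reset the read height and gain, and include 0.01% Tween-20 or Triton X-100 to limit sticking and aggregation.

3. Remeasure Kd with 2, 5 and 10 nM tracer. Choose the lowest giving at least ten times the blank intensity, with enough protein to bind 50 to 70%. Less tracer only saves much protein if Kd is near or below the tracer concentration.

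4. Make 11-point, two- or threefold dilutions in DMSO, and keep final DMSO constant at 1 to 2%. Check the top doses for precipitation, and report incomplete curves as limits.

5. Read one plate at 30, 60, 120 and 240 minutes at a steady temperature, then use the earliest time at which IC50s stop moving.

6. Put 16 bound controls, 16 free controls and an unlabelled peptide curve on every plate. Aim for Z′ above 0.6, and use single-use aliquots from one protein batch.

7. Run everything once, then compare the important analogues side by side in duplicate on three days with fresh dilutions. Average the log IC50s. Repeatability within twofold is a realistic target.

Pilot this with about ten existing compounds, including the untidy ones. If interference is common, switch to a far-red tracer and remeasure its Kd. Confirm rankings that will drive chemistry with an independent method such as SPR.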